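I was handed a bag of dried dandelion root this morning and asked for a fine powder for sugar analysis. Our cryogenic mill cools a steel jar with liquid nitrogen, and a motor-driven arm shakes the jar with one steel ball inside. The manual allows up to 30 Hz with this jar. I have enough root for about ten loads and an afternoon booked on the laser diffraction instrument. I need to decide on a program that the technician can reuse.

A hasty plan would slow this mill to 10 per second on the strength of the words "cryogenic" and "root," and would probably leave me with coarse powder.

I remember where that advice belongs. When a magnetic field drives the impactor, an intermediate rate can grind finest, and extra time may not make up for running too fast. The suggested reason, still unproven, is that the field reverses before the stroke finishes. With that equipment I would compare rates before anything else.

Here, though, a motor moves the whole jar through a fixed swing. There is no reversing field acting on the ball, and faster shaking generally gives harder as well as more frequent impacts. I will use the ordinary approach of running at the highest permitted frequency and finding the time needed.

1. I will chop and mix the root, then weigh equal portions within the manual's fill limits so that the runs are comparable. I will leave it unroasted because heating would alter the sugars.
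2. I will follow the manufacturer's precooling and intermediate cooling times to keep the tissue brittle.
3. I will grind separate portions at 30 Hz for one, two, three, four and five 2-minute cycles.
4. I will let the jar warm as the manual directs before opening it, so that condensation does not clump the powder.
5. I will measure every sample under the same dispersion conditions and compute D[3,2] = 1/Σ(vᵢ/dᵢ) from each bin's volume fraction vᵢ and diameter dᵢ. I will also look at the 90th-percentile diameter for surviving fibers.
6. I will take the fewest cycles after which both measures stop improving appreciably, then check that program on two fresh portions.

If those agree, the technician gets 30 Hz and that cycle count, with the jar, ball and sample mass written alongside.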